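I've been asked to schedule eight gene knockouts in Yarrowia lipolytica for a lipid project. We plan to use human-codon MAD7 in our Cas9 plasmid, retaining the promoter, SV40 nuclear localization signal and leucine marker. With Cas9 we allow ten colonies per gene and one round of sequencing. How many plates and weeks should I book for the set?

Any timetable I write will assume an editing rate, and the only rate I have belongs to a different enzyme. Keeping the surrounding parts doesn't preserve that number. A tag that is adequate on one protein can be poor on its successor, so the forecast has to be earned again.

If SV40 suits our MAD7 badly, I will underbook. Ten colonies almost guarantee a mutant at 60% editing, but offer only a one-in-three chance at 4%. We could then mistake missing mutants for essential genes.

I have grounds to check. In Komagataella phaffii, MAD7 is usually nearly ineffective with SV40, despite that signal's success with Cas9. The native Set7 signal helps greatly, though editing still varies about fourfold among human-codon versions. With no known mechanism, I can't assume that Yarrowia will agree.

So I'll book a pilot first: two exact coding sequences, each with SV40 or Set7, all using one guide against an easily scored gene. I'll score 40–70 colonies per construct and sequence several. The best pairing gives me an edited fraction p, and I'll choose n colonies so that 1 − (1 − p)^n exceeds 0.95, allowing several guides for each real target.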